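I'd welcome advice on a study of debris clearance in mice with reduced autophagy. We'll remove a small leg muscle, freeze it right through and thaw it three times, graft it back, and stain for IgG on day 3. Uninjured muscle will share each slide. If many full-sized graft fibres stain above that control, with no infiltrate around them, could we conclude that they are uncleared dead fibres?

Background from the anti-mouse reagent is the obvious concern, but your same-slide control accounts for it. A subtler one is that a single stain, used in a new setting, can sweep a second population into the count. After cardiotoxin, autophagy-attenuated fibres can take up IgG and internalise dystrophin yet apparently survive, so normal-looking ones without infiltrate are scored as leaky and checked later.

That confusion requires surviving fibres, and repeated freezing through the whole muscle leaves none. A full-sized fibre in your graft is a dead original that phagocytes haven't yet removed, since new fibres cannot grow that large in three days. So yes, count those positive fibres as dead in the usual way.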